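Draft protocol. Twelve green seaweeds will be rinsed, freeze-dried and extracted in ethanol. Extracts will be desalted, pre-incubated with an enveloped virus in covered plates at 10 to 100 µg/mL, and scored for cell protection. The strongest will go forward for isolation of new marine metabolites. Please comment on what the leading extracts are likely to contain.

Comments. Sea salt would be the obvious interference, but desalting removes it. However, ranking crude mixtures by total effect rewards any potent ingredient, however ordinary or scarce.

In leaf extracts, traces of the chlorophyll product pheophorbide A can supply all the protection, even after dark incubation. Seaweeds also contain chlorophyll, so I suspect that some leaders will offer only this pigment and be mistaken for sources of new chemistry. The leaf evidence itself varies between labs, so settle the question as follows.

1. Quantify pheophorbide A in each extract by HPLC at 650 nm against an authentic standard.
2. Fit the pure compound's protection curve from three independent runs, matching virus, cells and lighting.
3. Predict each extract's protection from dose times pigment fraction, diluting if the prediction nears 100%.
4. Advance extracts that exceed 80% protection at non-toxic doses and significantly outperform that prediction.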